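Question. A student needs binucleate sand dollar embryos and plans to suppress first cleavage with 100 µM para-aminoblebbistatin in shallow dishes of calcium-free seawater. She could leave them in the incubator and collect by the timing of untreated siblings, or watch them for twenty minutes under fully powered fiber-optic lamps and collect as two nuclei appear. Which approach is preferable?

Model answer. Direct watching means strongly illuminating an inhibitor during the very period when it must work. Light can disable compounds, and a reversible arrest may then end. Here, recovered myosin could turn the desired binucleate cells into two-cell embryos, reducing her yield and suggesting that sand dollars respond poorly.

In purple sea urchins, 5–7 minutes of intense fiber-optic light can release this nominally photostable drug's block, apparently by inactivating it. For sand dollars this is only a suspicion, but it favors the incubator.

She should cover the dishes with foil, allow for nuclear cycles lagging behind controls, and check disposable 200–300 µL samples briefly in dim light. To settle the matter, she should illuminate one treated sample for twenty minutes and keep another dark at the same temperature. Extra furrowing in the lit sample would indicate release.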